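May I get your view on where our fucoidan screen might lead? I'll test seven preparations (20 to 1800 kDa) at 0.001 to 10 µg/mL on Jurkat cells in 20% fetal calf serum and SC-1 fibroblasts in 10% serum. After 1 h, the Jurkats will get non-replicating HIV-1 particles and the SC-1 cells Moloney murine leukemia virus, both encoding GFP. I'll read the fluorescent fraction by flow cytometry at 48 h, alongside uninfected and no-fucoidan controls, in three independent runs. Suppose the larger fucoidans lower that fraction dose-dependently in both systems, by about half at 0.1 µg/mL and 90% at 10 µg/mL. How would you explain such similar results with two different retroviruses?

Two different viruses responding alike makes it worth checking what the assays share. Fucoidan could damage both cell types and so reduce GFP expression. But you are measuring a fraction, so simple cell loss wouldn't lower it. The damage would have to selectively remove infected cells or strongly suppress infection or expression, including the cell division that Moloney virus needs. Fucoidans generally affect cell growth at tens to hundreds of µg/mL or more, making a halving at 0.1 µg/mL by toxicity unlikely. Cell counts and a viability gate at the top dose would readily check this.

The readout is also unlikely to mislead, because these large, charged polymers have little access to cytoplasmic GFP and don't appreciably absorb its light. Serum proteins can bind fucoidan, so 20% versus 10% serum may shift the apparent potencies, but that wouldn't create inhibition relative to each assay's own control. Polybrene, if you added it, would matter more, since fucoidan could neutralise this polycation and remove its enhancement of infection. Your protocol lists none, and I'd keep it out.

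That leaves fucoidan's own chemistry. It is a sulfated polyanion, present before the virus arrives, that can bind basic patches on viral or cellular proteins and compete with cell-surface heparan sulfate. Such initial attachment interactions are shared by many viruses with different entry receptors, and longer chains make more simultaneous contacts, which fits the size dependence.

I would read this as real inhibition of infection, most likely through a common, charge-based block of attachment or early entry rather than an HIV-specific target. The similar percentages needn't imply identical binding sites, and sulfation may contribute alongside size. Adding fucoidan a few hours after the virus should largely abolish the effect in the single-round HIV assay if this explanation is right.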